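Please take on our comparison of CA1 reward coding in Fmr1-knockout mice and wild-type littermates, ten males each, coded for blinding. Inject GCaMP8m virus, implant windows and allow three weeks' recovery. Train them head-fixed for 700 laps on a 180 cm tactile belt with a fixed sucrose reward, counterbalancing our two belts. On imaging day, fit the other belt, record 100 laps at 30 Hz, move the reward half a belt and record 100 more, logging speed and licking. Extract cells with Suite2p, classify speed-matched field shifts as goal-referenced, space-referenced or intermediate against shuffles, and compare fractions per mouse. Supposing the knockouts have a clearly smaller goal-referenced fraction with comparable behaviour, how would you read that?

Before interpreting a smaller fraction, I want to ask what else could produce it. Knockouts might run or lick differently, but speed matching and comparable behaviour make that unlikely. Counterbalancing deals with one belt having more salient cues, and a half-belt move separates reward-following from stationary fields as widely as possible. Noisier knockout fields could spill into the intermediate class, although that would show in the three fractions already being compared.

Could the belt swap create a difference between the groups? Every recorded lap is on a belt that is both new and the animal's second environment, and either feature might favour goal referencing. That causes trouble when a first belt is compared with a second and the difference is credited to novelty, or when groups reach the test with different histories. Here both genotypes run 700 laps on one belt, meet the other on imaging day and have their first reward move after 100 laps. Nothing is being attributed to novelty, and if the knockouts respond differently to the same sequence, that is itself a genotype effect.

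Labs differ in how much goal bias they see in a second environment, so I would check its level here in your wild types' three fractions without expecting any particular value.

I would go ahead as planned, with the mouse as the unit of comparison. Given a clearly smaller fraction and comparable behaviour, I would conclude that Fmr1 knockouts show less goal referencing in CA1 than their littermates in this task.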